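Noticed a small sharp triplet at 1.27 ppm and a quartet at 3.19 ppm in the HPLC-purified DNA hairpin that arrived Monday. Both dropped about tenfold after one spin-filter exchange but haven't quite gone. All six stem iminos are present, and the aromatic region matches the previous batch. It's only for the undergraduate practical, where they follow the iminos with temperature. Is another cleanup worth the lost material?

No, I'd use it as it is. Those peaks are triethylammonium, left over from the HPLC buffer. It associates with DNA as a counterion, so a little commonly survives one exchange. Its signals are far from the iminos, and a trace won't meaningfully affect melting in a buffered sample. With all six iminos present and matching aromatics, the hairpin is ready for the practical.

Label the two peaks in the handout, since someone will ask, and they make a nice example of ethyl splitting. If a future batch needs to be cleaner, order it as the sodium salt, or include a wash with 0.5 to 1 M NaCl before exchanging into NMR buffer, because sodium displaces triethylammonium.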